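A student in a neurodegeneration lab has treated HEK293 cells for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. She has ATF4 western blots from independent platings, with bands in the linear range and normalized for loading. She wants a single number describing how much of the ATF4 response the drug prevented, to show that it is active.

In primary cortical neurons, ATF4 can persist despite active ISRIB, although findings vary and anyone using neurons should check translation too. These lysates come from HEK293 cells, where ISRIB suppresses ATF4, so ordinary densitometry answers the question.

Call the vehicle signal V. Thapsigargin raises it to S, making the induction S − V. With ISRIB the signal is D, so the amount prevented is S − D. The fraction prevented is therefore (S − D)/(S − V). Calculate it for each plating and average. A value near one shows active drug.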